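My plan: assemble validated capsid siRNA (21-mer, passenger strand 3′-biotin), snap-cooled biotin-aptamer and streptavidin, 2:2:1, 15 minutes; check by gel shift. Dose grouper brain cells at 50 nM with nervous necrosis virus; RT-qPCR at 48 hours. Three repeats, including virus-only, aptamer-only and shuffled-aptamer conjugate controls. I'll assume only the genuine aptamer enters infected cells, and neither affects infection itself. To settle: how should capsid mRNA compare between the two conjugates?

Capsid mRNA should be lower with the genuine aptamer conjugate than with the shuffled one. The shuffled conjugate and the aptamer alone should both sit near the virus-only level.

Both conjugates carry the same siRNA on the same scaffold, so the difference comes from delivery. On my assumptions, the genuine aptamer carries its cargo into infected cells, where the fraction that reaches the cytoplasm directs cleavage of capsid RNA. The shuffled conjugate stays outside, and siRNA at 50 nM does very little without a way in. Mixing at 2:2:1 will give a spread of compositions, but with random filling of four sites, roughly seven in eight complexes will carry at least one of each component.

Could the biotin stop the siRNA from working and make delivery look poor? It would have to interfere with loading or use of the guide strand, whose 5′ end and seed region are the sensitive parts. Here it is on the 3′ end of the passenger strand, a position that generally tolerates attachments well. Argonaute cleaves and discards that strand, and the biotin leaves with it, so the guide that finds the viral RNA is unmodified. I have no reason to change the design or the prediction.

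Forty-eight hours allows time for uptake and silencing, and for the difference to build as the virus replicates. The size of the drop will depend on how much siRNA reaches the cytoplasm, so I can predict its direction but cannot give a percentage.

I'll normalise capsid mRNA to a host reference gene, set virus-only to 1, and compare the two conjugates across the three repeats. I expect the shuffled conjugate near 1 and the genuine conjugate below it, which would indicate aptamer-directed delivery of active siRNA.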